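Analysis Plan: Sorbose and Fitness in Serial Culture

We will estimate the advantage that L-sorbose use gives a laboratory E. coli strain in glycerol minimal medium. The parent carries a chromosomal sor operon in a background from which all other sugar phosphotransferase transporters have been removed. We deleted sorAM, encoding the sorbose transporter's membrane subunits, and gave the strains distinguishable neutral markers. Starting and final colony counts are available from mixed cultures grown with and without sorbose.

The sorAM mutant will serve as the non-utilizing strain. Transporter deletions can mislead when another phosphotransferase system delivers the same sugar to the surviving enzymes, in which case the reductase gene sorE is the better target. Our background has no such system, so the existing mutant is suitable.

For each culture, we will divide the final mutant-to-parent ratio by the starting ratio. We will compare the logarithms of these indices between media, expecting an index near one on glycerol alone. A lower index with sorbose will be interpreted as the cost of losing sorbose use.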